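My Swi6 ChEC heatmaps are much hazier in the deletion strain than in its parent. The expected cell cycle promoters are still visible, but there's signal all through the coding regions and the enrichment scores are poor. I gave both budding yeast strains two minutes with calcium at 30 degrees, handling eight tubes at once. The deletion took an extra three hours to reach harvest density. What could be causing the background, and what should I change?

My best bet is overdigestion. Two minutes at 30 degrees is long for a transcription factor, and once the preferred sites are cut, background keeps accumulating. Eight tubes also make timing uneven, especially if the deletion always comes last. Your promoters are still visible, so targeting works.

Next is the state of the culture. A slow strain may contain more dead cells, whose degraded DNA ends up in a small-fragment library. Cell cycle mutants are also often larger, so equal OD can mean fewer cells. The third possibility is real biology: if the deletion reduces Swi6 recruitment or the fraction of cells in G1, less of the fusion will be on promoters. That becomes my first choice if you deleted SWI4 or MBP1.

To separate these, run both strains with no calcium and with 15, 30, 60 and 120 seconds of digestion, then put the DNA on a gel before size selection. A smear without calcium points to dying cells or premature cutting. Intact starting DNA that smears sooner in the deletion points to digestion. If they look alike, suspect biology, and check budding index or DNA content, along with fusion levels by western.

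For the repeat, grow fresh cultures for several doublings in log phase, starting the deletion earlier, and harvest equal cell numbers at OD 0.5 to 0.7. Check viability with methylene blue, and keep EGTA and fresh protease inhibitors in the wash buffer. I'd sequence the 30 and 60 second samples, handling two tubes at a time with stop buffer already dispensed. If cutting is still too fast, drop to room temperature.

Include free MNase in both backgrounds to control for accessibility, but compare its protein levels and tracks before dividing by it, since a deletion can raise its expression and falsely lower your scores. If they differ, score your target set as promoter over transcription end site signal within each library (500 bp each), provided those ends are unbound and similarly accessible. Free MNase, scored separately, should be low and similar in both strains.

If the haze survives short digestion in healthy cells, compare G1-synchronized cultures with a spike-in, or do ChIP-qPCR at CLN2 and RNR1. Lower occupancy there would suggest that the haze is part of your phenotype.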